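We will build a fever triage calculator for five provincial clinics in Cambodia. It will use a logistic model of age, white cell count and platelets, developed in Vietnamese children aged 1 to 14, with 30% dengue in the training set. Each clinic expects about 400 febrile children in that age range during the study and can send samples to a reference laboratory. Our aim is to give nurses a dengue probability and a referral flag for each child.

**Prevalence.** We will seek a confirmed diagnosis for every eligible child, regardless of score, and calculate prevalence π separately for each clinic. We will not infer it from predictions. Expectation-maximisation generally inflates it by about a fifth of its value in this setting, while the mean prediction, though less biased, can be badly wrong for an individual clinic.

**Adjustment.** Each prediction p will become q = 1/(1 + exp(−z)), where z = ln[p/(1 − p)] + ln[π/(1 − π)] − ln(0.30/0.70).

**Evaluation.** Within each clinic, using at least 100 consecutive diagnosed children, we will compare calibration and ten-fold cross-validated deviance (−2 × log-likelihood) before and after adjustment. Each held-out fold will be excluded when estimating π. A clinic will adopt the adjustment only if its deviance falls. For remaining miscalibration, we will first try refitting the intercept and slope on the original log-odds.

**Use.** As the benefit may not carry over to later patients, consecutive testing will continue after launch. We will also measure the referral flag's sensitivity and specificity at each clinic and, where they are unbalanced, first try retuning its threshold on local scores.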